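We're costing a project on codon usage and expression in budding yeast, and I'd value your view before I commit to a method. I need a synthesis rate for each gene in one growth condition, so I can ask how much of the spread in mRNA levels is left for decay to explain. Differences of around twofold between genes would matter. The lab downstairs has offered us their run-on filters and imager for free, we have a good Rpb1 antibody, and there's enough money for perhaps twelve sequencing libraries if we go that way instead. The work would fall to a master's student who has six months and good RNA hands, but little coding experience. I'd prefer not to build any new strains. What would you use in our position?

I'd use a short 4-thiouracil pulse and sequence labeled and total RNA. It needs no new strains, suits your student, and should resolve twofold differences. The free filters carry probe and gene length biases that you could mistake for decay, since long genes can read too low even after division by genomic DNA. If you do use them, compare their length trend with Rpb1 ChIP's and subtract any excess, separately for each probe design.

Label mid-log cells with 5 mM 4-thiouracil for five minutes, ideally in low-uracil medium, and quench in cold methanol. Biotinylate the RNA with MTSEA-biotin, capture it on streptavidin, and make stranded, rRNA-depleted libraries, since poly(A) selection favors long tails. First, check enrichment over an unlabeled culture by qPCR.

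Spend six libraries on three labeled and total pairs, one on the unlabeled pulldown, and five on three Rpb1 ChIPs and two inputs. ChIP provides a check independent of RNA decay, and becomes your fallback if labeling fails, though occupancy also depends on elongation speed.

Fit a first-order model, because unstable messages decay even during the pulse, and check for capture bias against uridine-poor transcripts. Relative rates are enough for your question. Use the replicates to estimate noise, or it will be counted toward decay's share.

Allow two months for piloting, two for libraries and sequencing, and two for analysis. Galaxy will get the student to gene counts without coding, but budget a week of a bioinformatician's time for the modeling.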